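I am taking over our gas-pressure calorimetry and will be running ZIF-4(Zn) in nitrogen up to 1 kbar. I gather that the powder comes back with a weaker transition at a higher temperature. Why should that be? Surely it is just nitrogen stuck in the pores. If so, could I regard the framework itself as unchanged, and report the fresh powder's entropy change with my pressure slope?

I must characterize the recovered powder before assigning it any fresh-powder property. That means wide ambient calorimetry and room-temperature diffraction, before and after the whole protocol.

The effect itself is definite. The transition rises by around 50 K, and the entropy change per total mass drops about tenfold. Long runs below 350 K also yield a dense polymorph that ordinarily needs over 620 K. That phase doesn't undergo the transition, so it accounts for some missing signal, though I can't say what makes it form.

Trapped nitrogen is the best candidate for the shift and the rest of the loss, but my "surely" was too strong. Pressure could also be damaging the structure. On either account, the fresh entropy belongs to a different material.

I'll fit the slope without ambient points and divide the exposed entropy change by f, the mass fraction left after subtracting dense phase and nontransforming framework, both estimated by diffraction. Overlooked inactive mass would make that a lower limit. My report will pair the slope with the exposed ΔS and ΔS/f, and list the fresh value apart.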